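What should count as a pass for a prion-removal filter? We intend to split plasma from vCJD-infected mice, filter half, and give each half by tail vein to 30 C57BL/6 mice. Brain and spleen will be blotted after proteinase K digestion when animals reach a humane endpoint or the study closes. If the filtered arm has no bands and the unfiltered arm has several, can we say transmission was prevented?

No, because that arm could contain diseased mice. After intravenous vCJD blood products, over half of neurologically sick recipients overall are blot-negative, and tissue from such mice can transmit disease. Some have PrP deposits only in the spinal cord, and others show none. Whether these forms occur after filtration isn't established, so look for them in both arms.

Add age-matched mice given uninfected mouse plasma, and log limb and tail weakness throughout. From everyone, healthy survivors included, fix and freeze brain with brainstem, spleen, and cervical, thoracic and lumbar cord with dorsal roots.

Run PrP immunohistochemistry, cord included, regardless of the blots. SAF-32 works, checked against positive and aged negative cord. Have a blinded reader grade spongiform change and vacuolation by brain region and cord level.

Unexplained signs or lesions without abnormal PrP count as suspected disease. Rule out other causes and bioassay some, scoring those recipients identically.

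Give attack rates with and without spinal-only, symptom-free and suspected cases, and withhold the pass until signs, lesions and staining support the blots.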